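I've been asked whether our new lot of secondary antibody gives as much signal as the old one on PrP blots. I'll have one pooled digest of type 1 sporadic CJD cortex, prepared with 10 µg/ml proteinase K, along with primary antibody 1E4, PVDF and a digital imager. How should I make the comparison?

Variation between digests would be the usual concern, but every lane will come from one tube.

I will be measuring a band picked by position, and distinct species can hide at one position, as chlorine-containing ions can beneath a sulfur compound's mass peak in dissolved organic matter. Indeed, with 1E4 and so little enzyme, type 1 may give a 19 kDa band resembling type 2. That only does harm if I infer a type from it, though. I'm comparing detection reagents, and both will see the same primary antibody bound to the same fragments, whatever those are.

I'll load duplicate twofold dilution series on one gel, transfer, incubate with 1E4 and cut the membrane. Each half gets one lot at the same dilution. Then I'll image them together and compare unsaturated bands after subtracting background.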